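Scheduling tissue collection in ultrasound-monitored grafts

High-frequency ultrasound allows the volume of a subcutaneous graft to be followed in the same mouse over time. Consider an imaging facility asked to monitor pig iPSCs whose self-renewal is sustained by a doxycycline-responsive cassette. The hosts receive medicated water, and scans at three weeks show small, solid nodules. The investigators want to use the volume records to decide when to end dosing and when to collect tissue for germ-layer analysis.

A visible nodule establishes engraftment, but the tissue may still rely on transgene expression. Ending induction at first detection and allowing a month for differentiation can therefore leave too little to analyze.

Dosing should continue, at 2 mg/mL in water and within humane limits, until the graft approaches 10 mm in diameter. About seven weeks should be allowed. For a sphere, V = πd³/6, so the target is roughly 520 mm³. Plain water is then substituted, size is recorded daily, and the graft is collected on the seventh day.

Regression can start within a few days and remove close to 90% of the volume in a week. Collection is therefore advanced if the volume falls to one eighth of its value at withdrawal, or to about 65 mm³, the equivalent of 5 mm.

Even this short interval can yield tissue positive for βIII-tubulin, smooth muscle actin and SOX17. Staining should accompany histology and overlap a pig-specific marker. Because support for these intervals is limited, each laboratory should check them against its own serial scans.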